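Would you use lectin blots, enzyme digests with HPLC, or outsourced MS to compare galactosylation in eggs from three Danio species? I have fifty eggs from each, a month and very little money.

I'd use enzyme digests with HPLC, provided you can borrow time on an instrument with a fluorescence detector and a HILIC column. It gives you numbers you can compare between species, and repeat runs cost little.

Split each species into five pools of ten eggs, ideally from different females, all at the same stage. If they came from a single clutch, you can only describe differences between those clutches. Treat the chorions the same way throughout, and try the whole method first on spare zebrafish eggs to see whether ten gives enough signal. If it doesn't, use three pools of about sixteen.

Homogenize, remove the lipid with chloroform and methanol, denature the protein and release the N-glycans overnight with PNGase F. Label with 2-AB, or procainamide for more sensitivity, for two to three hours at 65 °C, then clean up. Run each pool undigested, with sialidase, and with sialidase plus bovine testis galactosidase, digesting overnight at 37 °C. Include a dextran ladder and a galactosylated standard, and compare the share of peak area that moves with galactosidase beyond sialidase alone.

The main trap is that resistance doesn't mean absence, even when your standard digests. Zebrafish glycans often carry galactose next to an antennary fucose, which blocks the enzyme, so if you can afford it, add a digest that also contains an alpha1-3/4 fucosidase. That galactose can itself be capped with a second, beta1-4 galactose, which resists the bovine enzyme and blocks the fucosidase too. Your other species may share this cap, so report the share that moves as enzyme-sensitive galactosylation and resistant peaks as unresolved. Streptococcus pneumoniae galactosidase may remove the cap, but test it on a known Galβ1-4Gal glycan before trusting a negative. Order everything now, and allow a week for the pilot, two for samples and one for repeats.

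Outsourced MS is better if you have no HPLC or would need to buy the column and all the reagents, since one pooled sample per species may then be cheaper. It gives compositions, but mass alone won't distinguish galactose from mannose, and you should confirm the turnaround first. Lectin blots with RCA-I or ECL, with and without sialidase, are the cheapest fallback, but only show large differences and are confounded by differing yolk proteins.

Whichever you choose, freeze a little of each pool for MS on anything interesting, starting with large resistant peaks, where extra hexoses suggest caps.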